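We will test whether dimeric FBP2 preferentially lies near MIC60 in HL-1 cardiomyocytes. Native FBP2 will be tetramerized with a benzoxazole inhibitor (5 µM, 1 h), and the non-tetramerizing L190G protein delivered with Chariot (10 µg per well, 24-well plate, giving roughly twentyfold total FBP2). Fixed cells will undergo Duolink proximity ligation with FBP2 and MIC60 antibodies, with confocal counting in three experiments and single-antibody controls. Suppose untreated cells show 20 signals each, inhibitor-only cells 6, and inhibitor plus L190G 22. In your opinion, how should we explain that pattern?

Let's start with what makes a dot: two antibodies bound within roughly 40 nm. The assay doesn't report oligomeric state, and our FBP2 antibody presumably recognizes both native and delivered protein. Counts therefore depend on abundance as well as any preference for MIC60.

What would we see if dimers had no preference at all? With twentyfold FBP2, we would still expect more chance proximity in these mitochondria-rich cells. Going from 6 to 22 is under fourfold, whereas crude proportional scaling would give about 120. Some delivered protein may be aggregated or inaccessible, and dots can saturate, so we can't infer that L190G associates poorly. But only about one seventh of the added protein would need to behave like the inhibited native pool to supply the extra 16 dots. Landing near 20 could be coincidence, and single-antibody controls don't test this.

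The fall from 20 to 6 is more informative, since total FBP2 is unlikely to change much in an hour. Tetramerization could hide the epitope, though unchanged FBP2 immunofluorescence would largely dismiss that.

We should read the inhibitor effect as consistent with tetramerization reducing proximity to MIC60, while the apparent rescue is readily explained by excess protein and doesn't establish dimer preference. To separate these, we would deliver wild-type FBP2 and L190G at matched, preferably near-native, intracellular levels, both with inhibitor. Clearly more dots with L190G would support dimer preference, while similar counts would point to abundance.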